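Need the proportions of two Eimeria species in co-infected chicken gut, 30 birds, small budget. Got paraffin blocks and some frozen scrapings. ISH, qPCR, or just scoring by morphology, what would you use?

I'd use species-specific qPCR on the frozen scrapings. It's cheap for 30 birds and measures proportions most directly, whereas ISH takes weeks to optimize and many tissue stages look alike between species.

1. Homogenize each scraping and bead-beat about 100 mg before a stool kit extraction, since oocysts resist chemical lysis. Include an extraction blank.
2. Use published assays against single-copy targets. ITS copy number differs between species and would skew the ratio.
3. Run duplicates with a tenfold standard series for each species, aiming for 90 to 110% efficiency. That's about two plates for one sample per bird.
4. Test each assay against the other species, and run a few extracts at 1:10 to check for inhibition.
5. Divide each species' copies by the sum for that bird, and report total load too. These are shares of parasite genomes, which won't necessarily match oocyst output.

Check where the scrapings came from before extracting. Eimeria species favour different gut regions, so compare the same segment across birds and keep segments separate.

H&E on a few blocks makes a cheap cross-check. Morphology alone is reasonable for a rough answer if your pair has very different oocysts, such as E. maxima and E. acervulina. I'd only pay for ISH if you need to see which species occupies a particular lesion.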